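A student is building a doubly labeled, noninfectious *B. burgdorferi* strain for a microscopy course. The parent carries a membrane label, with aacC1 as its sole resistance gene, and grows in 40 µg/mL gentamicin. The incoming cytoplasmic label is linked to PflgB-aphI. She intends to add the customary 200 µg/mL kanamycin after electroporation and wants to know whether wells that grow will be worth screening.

Cells grow when the dose is below their minimum inhibitory concentration (MIC). Selection therefore requires:

parent's MIC ≤ new drug's dose < transformant's MIC.

A resident marker breaks this condition if it lifts the left term above the dose. Resident PflgB-aphI can do so for gentamicin, shifting roughly 20 to 80 µg/mL, past the usual 40. Such parents need prior titration and at least 80.

Here the resident gene is aacC1, which leaves the kanamycin MIC unchanged. The inequality holds, so she should use 200 µg/mL kanamycin and screen as usual.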